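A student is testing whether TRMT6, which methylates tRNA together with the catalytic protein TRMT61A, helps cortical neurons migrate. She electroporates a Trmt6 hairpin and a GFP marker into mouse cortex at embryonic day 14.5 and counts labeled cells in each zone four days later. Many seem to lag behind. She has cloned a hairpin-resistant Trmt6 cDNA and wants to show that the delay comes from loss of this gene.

Include a rescue group that receives TRMT61A as well as resistant TRMT6. Although the hairpin does not target TRMT61A, neurons may have too little of it available to assemble with the added protein, and unpaired subunits can aggregate. TRMT6 alone could therefore fail even if the hairpin is perfectly specific.

Prepare a non-targeting control and four hairpin groups, carrying empty vector, TRMT6, TRMT61A, or both. Drive the two cDNAs with promoters active in the same neurons at the same stage. Also give TRMT61A and the pair without the hairpin, to reveal overexpression effects. With TRMT61A present, try closely spaced TRMT6 doses and keep the lowest that restores positioning fully. Continue to score at four days, since late neurons may catch up after birth.

Compare every rescue with both knockdown and control. Recovery with the pair, but with neither protein separately, supports a specific, partner-dependent defect. Check that Trmt61a knockdown causes a similar delay.

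Evidence for this behavior in neurons is narrow, so see whether it applies here by blotting soluble and total TRMT6 expressed with and without TRMT61A.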